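A gene with many jobs tends to have many partners in an interaction network. Disease genes are concentrated in particular jobs, so comparing them with random genes usually exaggerates how special their connections are. You need controls with the same mix of functions.

Now picture a mouse with spinal compression taking short, wide steps. It looks weak, yet may outswim a mouse that walks better, probably because pain makes it guard its movements. In both cases, a second trait contributes to the number and distorts the comparison.

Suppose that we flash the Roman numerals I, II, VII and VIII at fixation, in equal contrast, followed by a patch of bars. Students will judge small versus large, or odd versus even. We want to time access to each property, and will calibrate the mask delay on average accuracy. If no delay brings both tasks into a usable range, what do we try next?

Ask what else divides the items the way one task does, because that task's score can absorb it. Our counterpart of gene function or pain is detectability. The small numerals have fewer strokes and may disappear more readily. "I saw nothing, so it was small" then earns points, whereas nothingness says little about parity. Magnitude would look quicker than it is.

With four items, we have no large pool from which to draw matched controls, so we must build the match. The same numerals under the same mask don't guarantee comparable judgements. Run a present/absent pilot with half the trials empty, and estimate each student's d′ for each numeral at intermediate delays. Thicken or darken the poorly detected numerals, and retest until detection is similar. Only then choose common delays, keeping each numeral's settings fixed across tasks.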